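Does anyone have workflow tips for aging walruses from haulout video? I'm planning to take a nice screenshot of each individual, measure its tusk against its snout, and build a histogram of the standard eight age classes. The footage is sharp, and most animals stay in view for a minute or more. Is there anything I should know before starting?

Compare many frames of each walrus and measure the one showing the tusk most perpendicular to your line of sight. Even a nice screenshot often conceals some tilt, which shortens the tusk and lowers the estimated age. Better views might change around a third of your assignments, though evidence is limited, so try both ways on a subset. If you can't search the footage, use the much steadier groups of 0–2, 3–5 and 6+ years, and say that your ages probably still run young.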